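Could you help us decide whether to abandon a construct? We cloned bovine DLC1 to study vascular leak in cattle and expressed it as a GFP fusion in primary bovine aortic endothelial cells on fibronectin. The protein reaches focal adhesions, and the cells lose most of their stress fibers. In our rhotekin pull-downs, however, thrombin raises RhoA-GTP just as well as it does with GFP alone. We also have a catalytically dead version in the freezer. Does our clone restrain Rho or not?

Your cells are losing stress fibers while their lysates look normal, which hints at local inhibition. DLC1 can block Rho activation at the basal membrane without lowering the total that a pull-down measures. Keep the clone and look at that membrane.

Coexpress dT-2xrGBD, a fluorescent sensor that moves to endogenous Rho-GTP, with GFP, your clone or the dead version. You need both controls because the mutant may act as a dominant negative. Plate at matched density on fibronectin-coated glass, using the lowest sensor level that responds clearly.

Record by total internal reflection fluorescence (TIRF) microscopy, with locked focus and a fixed angle, every 10 seconds from 3 minutes before thrombin until 12 minutes after. Divide each footprint's background-subtracted mean intensity by its prestimulus average, and compare constructs at 2 minutes across at least three independent experiments. Track footprints and check vehicle and an inert membrane marker, since contraction also changes the signal.

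If both controls rise while your clone stays flat, it inhibits basal Rho. The supporting evidence is limited, so let a bovine pilot set your cell numbers.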